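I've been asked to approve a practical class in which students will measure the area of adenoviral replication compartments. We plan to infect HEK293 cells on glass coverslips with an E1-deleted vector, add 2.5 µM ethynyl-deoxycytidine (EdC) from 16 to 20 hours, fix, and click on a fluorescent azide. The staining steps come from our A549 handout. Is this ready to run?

The handout was written for one cell line and we're using another, with a label that the cells themselves must build into DNA. Any such precursor depends on the host's enzymes, so a new host can make plenty of DNA and leave the label out.

Our new host is HEK293, where EdC is known not to label adenoviral DNA usefully, probably because the kinases that should activate it accept it poorly. The vector would replicate, but the students would see almost nothing and record tiny or absent compartments. Fresh click reagents wouldn't rescue the afternoon.

So it isn't ready. I'll replace EdC with 50 µM 5-vinyl-2′-deoxyuridine (VdU) over the same interval. After fixing and permeabilizing, we'll immunostain viral DNA-binding protein (DBP) in far-red, then apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. I must order that intercalating probe specifically, since ordinary tetrazine dyes fail here. Before the class, I'll check on our HEK293 cells that the signal coincides with DBP and exceeds that of infected cells given probe without VdU.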